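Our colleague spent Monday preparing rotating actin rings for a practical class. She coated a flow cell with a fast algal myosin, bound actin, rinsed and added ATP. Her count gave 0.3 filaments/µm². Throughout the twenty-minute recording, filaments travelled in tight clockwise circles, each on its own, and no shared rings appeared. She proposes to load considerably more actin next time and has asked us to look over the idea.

Adding actin is the right next step. It becomes counterproductive when a surface is already crowded, at several tens of filaments per µm², where streams aligned by perfusion persist and seem to keep filaments from curving into rings. Her surface carries only 0.3 filaments/µm², and the filaments circle independently, so they simply meet too rarely to organise. She should increase the loading as proposed, taking about 15 filaments/µm² as a starting target, and repeat the recording with the rest of her procedure unchanged.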